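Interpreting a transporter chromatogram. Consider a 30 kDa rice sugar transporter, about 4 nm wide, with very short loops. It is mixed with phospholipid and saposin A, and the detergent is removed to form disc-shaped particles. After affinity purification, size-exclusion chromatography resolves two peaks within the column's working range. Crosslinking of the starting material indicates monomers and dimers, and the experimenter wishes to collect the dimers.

Before assigning such peaks, ask whether the scaffold fixes the particle's perimeter. A circularized belt does. When that belt is crowded, a second protein replaces lipid, and the two-copy disc can become more compact and elute after the one-copy disc.

These particles, however, are made with saposin A. Separate saposin molecules assemble around the contents, and more can join to enclose a larger protein. A second transporter therefore need not compete with lipid for a fixed area. The ordinary reading applies, and the earlier peak is the expected home of the dimer.

Collect narrow fractions across both peaks and leave out the overlap. Use a gel to verify that each pool contains transporter and saposin. Reinject a portion of the earlier pool to check that it remains a single peak away from the void. Then confirm its oligomeric state by repeating the crosslinking or inspecting cryo-EM class averages. A transporter-to-saposin ratio alone will not give the copy number, because the number of saposins varies between particles.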